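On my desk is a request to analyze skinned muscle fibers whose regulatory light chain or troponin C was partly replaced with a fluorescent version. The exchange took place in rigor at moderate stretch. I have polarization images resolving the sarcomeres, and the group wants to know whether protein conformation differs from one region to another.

Most people would start by assuming even labeling and treating bright regions as structurally different. But rigor exchange favors sites outside overlap, where easier entry apparently outweighs any light chain loosening by strain. I should expect light chain enrichment near the thick filament's center and troponin C enrichment in the I-band. Since experience differs among labs, I will check by comparing uniform and regional density fits, both including microscope blur. For conformation, I will use the orientation parameter P2, calculated from polarization signals normalized to total intensity.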